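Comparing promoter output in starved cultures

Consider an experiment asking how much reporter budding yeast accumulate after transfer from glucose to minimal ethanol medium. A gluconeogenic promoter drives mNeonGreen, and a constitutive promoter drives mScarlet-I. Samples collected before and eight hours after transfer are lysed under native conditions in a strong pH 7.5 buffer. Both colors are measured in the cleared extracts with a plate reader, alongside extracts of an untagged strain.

In living yeast, glucose withdrawal can acidify some cells and selectively dim mNeonGreen, which calls for an mScarlet-I reporter normalized to forward scatter. Here, however, both proteins are measured in extracts at pH 7.5. The buffer sets their environment, so differences in intracellular pH no longer govern their brightness, and conventional normalization applies. Subtract the untagged extract's signal from each channel and divide green by red. Then divide the eight-hour ratio by the starting ratio to obtain the culture's average fold change in relative reporter abundance.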